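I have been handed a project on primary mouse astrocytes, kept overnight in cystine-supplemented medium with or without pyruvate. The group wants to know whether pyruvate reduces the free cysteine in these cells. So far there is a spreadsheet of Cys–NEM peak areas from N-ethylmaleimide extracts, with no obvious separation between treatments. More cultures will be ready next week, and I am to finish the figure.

These peak areas arise as NEM traps whatever cysteine becomes available during extraction. That includes cysteine released from 2MTDC, its reversible adduct with pyruvate, because trapping keeps pulling the equilibrium backwards. I would get a flat spreadsheet even if pyruvate had tied up much of the pool, and dropping to 0.5 mM NEM would not help.

I need a record made while the cells were alive. Cysteine reacts irreversibly with triose phosphates to give 1DC and 3GC, so next week I will scrape washed cells into plain 80% methanol and measure both by HILIC–MS. I will match extracts by cell volume, divide by labelled standards and plot fold changes. My standards are quenched with NEM, so 2MTDC needs an unspiked portion.

I will call it sequestration if the conjugates fall, 2MTDC rises and Cys–NEM stays up, provided triose phosphates and export into the medium hold steady. The evidence for these surrogates is from cancer lines, so I will also test whether they rise with cystine and fall with 0.5 µM erastin in astrocytes.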